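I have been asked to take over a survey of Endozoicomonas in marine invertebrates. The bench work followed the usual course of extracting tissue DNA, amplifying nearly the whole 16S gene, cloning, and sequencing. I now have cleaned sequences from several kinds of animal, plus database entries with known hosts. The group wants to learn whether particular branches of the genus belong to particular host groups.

These data arise one molecule at a time, with each clone recording a single 16S copy from a cell that may contain several divergent ones. If I combine everything, I could mistake variation inside a genome for different symbionts.

My priority is therefore to sort by copy type. I will compare the long sequences with separate copies from complete genomes and find within-strain differences that repeat across strains. Those sites will classify both our clones and the database entries, leaving unclear cases out. Perhaps a third will fall outside the main type, so I will check which hosts lose data and give any other plentiful type its own analysis.

After realigning with outgroups, I will run parsimony, maximum-likelihood, and Bayesian inference. Sorting does not guarantee resolution, and the methods may still dispute around two splits in three. I will call a clade host-specific only if it survives their strict consensus, ideally with members from multiple animals and locations. Even then, I will limit the claim to broad host groups.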